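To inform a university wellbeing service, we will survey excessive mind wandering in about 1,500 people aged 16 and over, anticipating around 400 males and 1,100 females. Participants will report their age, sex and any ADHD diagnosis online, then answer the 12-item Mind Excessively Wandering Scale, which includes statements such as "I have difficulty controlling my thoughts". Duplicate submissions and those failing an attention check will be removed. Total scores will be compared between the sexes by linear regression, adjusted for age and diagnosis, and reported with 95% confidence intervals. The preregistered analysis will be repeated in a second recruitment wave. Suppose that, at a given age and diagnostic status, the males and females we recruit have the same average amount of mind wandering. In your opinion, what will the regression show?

I first want to know what this scale was built on. It was developed to capture the mental restlessness described by adults with ADHD, and summing its items assumes that they reflect one main trait and mean much the same to everyone answering. This sample is broader, but still consists of adults and older adolescents describing their own thoughts. The items use everyday language and depend little on gendered roles or activities, so I expect those properties to carry over.

Could males and females nevertheless rate the same experience differently? That would create a gap that a second wave would simply reproduce. With totals running from 0 to 36 and a residual standard deviation of roughly 8, I estimate a standard error of about 0.5 points. One item biased by a fifth of a response category would add only 0.2 points. To shift the total by a full point, I would need about five such items leaning the same way, and I see little in the content to suggest that.

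People with ADHD might also read the items differently, but adjusting for diagnosis absorbs any shift shared by both sexes. Only a sex-specific shift would matter much, and I have no particular reason to expect a large one.

So I expect an adjusted sex difference close to zero, with a 95% confidence interval extending roughly one point either side of the estimate and most likely including zero. The second wave should agree, even if the sign flips.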